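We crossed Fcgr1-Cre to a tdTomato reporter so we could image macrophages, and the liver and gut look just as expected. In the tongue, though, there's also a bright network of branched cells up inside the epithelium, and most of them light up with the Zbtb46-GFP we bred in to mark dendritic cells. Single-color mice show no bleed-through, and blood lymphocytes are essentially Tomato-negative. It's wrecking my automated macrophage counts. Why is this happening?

Those are almost certainly Langerhans cells, which form a branched network in the tongue's stratified epithelium and are absent from liver and gut. In the tongue they express high levels of CD64, the product of Fcgr1, so your Cre labels them along with macrophages. They have both macrophage and dendritic cell features, and oral Langerhans cells arise from dendritic cell precursors as well as monocytes, so Zbtb46-GFP expression fits.

To confirm, stain sections or an epithelial sheet for langerin (CD207) in far red, adding MHC II if you have room. Any langerin-negative cells could be macrophages or other dendritic cells, since Tomato permanently records any past Fcgr1-Cre activity.

For counting, I'd mask out the epithelium and count Tomato-positive, GFP-negative cells in the lamina propria and muscle. Draw the boundary using keratin 14, laminin or the dense basal nuclei in DAPI, which may rescue your existing images. Avoid a fixed depth cutoff, because connective tissue papillae carry real macrophages up between the epithelial ridges.

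GFP exclusion alone will miss the GFP-negative part of the network. Endothelium also expresses Zbtb46, so score GFP within each cell body to avoid discarding perivascular macrophages. Check the pipeline against a few hand-counted fields, and if the boundary is unclear, as in inflamed tissue, exclude langerin-positive cells. CD64 staining won't separate them from macrophages here.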